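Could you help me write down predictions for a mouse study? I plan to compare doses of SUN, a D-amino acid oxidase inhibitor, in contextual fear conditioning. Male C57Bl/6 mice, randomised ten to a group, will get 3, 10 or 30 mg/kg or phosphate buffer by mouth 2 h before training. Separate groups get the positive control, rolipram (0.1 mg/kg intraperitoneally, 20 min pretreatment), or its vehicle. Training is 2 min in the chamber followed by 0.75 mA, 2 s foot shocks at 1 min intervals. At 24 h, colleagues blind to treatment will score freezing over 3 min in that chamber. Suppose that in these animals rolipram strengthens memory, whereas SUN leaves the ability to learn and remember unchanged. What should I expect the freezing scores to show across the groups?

Consider the day as a SUN mouse experiences it. It is dosed, has two hours to settle, explores the chamber for two minutes and is shocked with the drug on board. If SUN made those shocks more painful or frightening, the mouse could freeze more tomorrow without being a better learner. That would take a substantial change in an already clearly aversive 0.75 mA shock. D-amino acid oxidase inhibition tends to reduce persistent pain while largely sparing acute nociception, and nothing here suggests a strong anxiety effect, so I would not predict such a shift.

A rolipram mouse arrives twenty minutes after an injection, a stress shared by its vehicle control. It may be a little less active, but it encodes the chamber and begins consolidating while cAMP signalling is enhanced. By the next day this short-lived drug has cleared, so sedation should not masquerade as freezing.

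Back in the chamber, each mouse freezes according to what it retained. A long shock series could push even controls towards maximal freezing and hide an improvement. You haven't given the number, but two or three shocks should ordinarily leave room for an increase.

I would predict that rolipram mice freeze more than their vehicle controls, while the 3, 10 and 30 mg/kg SUN groups freeze about as much as the phosphate buffer group, with no dose trend. All groups should show clear conditioned freezing. The two vehicle groups may differ slightly, so compare each drug with its own.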